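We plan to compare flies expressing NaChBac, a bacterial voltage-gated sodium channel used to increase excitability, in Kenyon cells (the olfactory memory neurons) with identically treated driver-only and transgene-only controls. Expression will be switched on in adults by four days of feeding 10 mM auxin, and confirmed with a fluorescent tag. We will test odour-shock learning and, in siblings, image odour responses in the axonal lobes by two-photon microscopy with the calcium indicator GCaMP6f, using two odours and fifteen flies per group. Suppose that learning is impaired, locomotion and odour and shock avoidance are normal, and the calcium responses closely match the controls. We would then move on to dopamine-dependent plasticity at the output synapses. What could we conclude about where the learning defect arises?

What would matching calcium responses actually tell me about these Kenyon cells? GCaMP reports calcium, and it stands in for firing because, in ordinary neurons, brief spikes each admit a fairly consistent amount. Here the manipulation changes the electrical events themselves. NaChBac opens at relatively negative voltages and inactivates over hundreds of milliseconds, whereas native sodium channels inactivate in about a millisecond.

Could that separate calcium from spiking? A long depolarisation can hold calcium channels open while inactivating the native sodium channels needed for fast spikes. Four days also gives the cells time to compensate by reducing their own sodium current. They could therefore fire fewer proper spikes, or replace them with plateaus, yet admit a similar total amount of calcium. GCaMP6f smooths over hundreds of milliseconds, so the traces might look alike. Transmitter release depends steeply on brief, local calcium peaks, and could differ greatly. More flies would only measure the same ambiguous signal more precisely.

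Might the lobe average also conceal a change in which cells respond? It could, since many weak responses can sum to the same signal as a few strong ones. That adds to my doubt, although even single-cell calcium imaging would leave the spiking question open.

Are auxin or general incapacity better explanations? Identically treated controls account for the feeding, and adult induction makes miswiring unlikely. Normal locomotion and avoidance argue against gross sensory or motor failure. The tag, however, confirms only expression and cannot show that excitability rose.

I would conclude that adult NaChBac expression in Kenyon cells impairs learning without detectably changing bulk axonal calcium, leaving the faulty step unlocated. I am confident that these results would not exclude abnormal firing, and I consider it a serious possibility. Before turning to dopamine-dependent plasticity, I would make whole-cell recordings after the same four-day induction, comparing spikes evoked by current and odour with controls. Normal firing would then justify moving downstream.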